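Dear colleague,

A microscopist would naturally expect a fluorescent tension sensor with one anchor removed to mark zero force. Yet in living tissue it can read as more stretched than the intact sensor, possibly because its shape changes. Subtract it, and you appear to have negative tension.

People testing antiviral coatings have a similar difficulty. Bare steel, their usual reference, can itself remove much of the recoverable virus during long wet contact, leaving a good coating little to add. The mechanisms differ, but each reference leans towards the effect being sought. Keep that in mind as we turn to your plan.

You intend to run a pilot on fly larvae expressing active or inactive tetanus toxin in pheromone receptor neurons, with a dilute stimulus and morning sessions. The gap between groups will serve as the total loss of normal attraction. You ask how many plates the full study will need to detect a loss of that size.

Your calculation depends on the inactive toxin being neutral, as the clipped sensor and the steel were supposed to be. If it lowers attraction, the pilot will understate the total loss. Since required replication grows with the inverse square of the difference, you might dismiss an affordable study as too large.

Inactive-toxin larvae can in fact fall between non-expressing and silenced animals, for reasons still unproven. Put a background-matched group expressing neither toxin into the pilot, and take normal attraction from it, treating the inactive score as a possible underestimate. Use normal minus active for the total loss. To attribute a loss to synaptic block, you also need inactive minus active, so budget plates for all three groups with that possibly smaller difference in mind.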